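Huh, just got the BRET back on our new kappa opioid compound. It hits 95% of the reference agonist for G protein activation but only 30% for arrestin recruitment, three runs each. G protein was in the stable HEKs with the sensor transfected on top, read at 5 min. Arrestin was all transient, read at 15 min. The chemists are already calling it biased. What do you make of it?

It could be biased, but my first bet is a partial agonist that looks full in the G protein assay. With spare receptors in a stable line, a modest agonist can reach the system's ceiling, whereas arrestin recruitment tracks occupancy and efficacy much more closely. An unbiased partial agonist could easily give you 95% and 30%, however reproducible the runs.

Your assays also differ in expression and timing. The transient cells may have quite different receptor levels and limiting GRKs, and comparing 5 with 15 minutes can turn a difference in binding kinetics into apparent bias.

The quickest test is to remove the reserve. Repeat the G protein curves with receptor DNA titrated down in transient cells, or pretreat the stable line with an irreversible antagonist such as β-chlornaltrexamine and wash thoroughly. Aim for a level where the reference agonist's maximum begins to fall. If your compound drops towards 30% of the reference, low efficacy explains the result. If it keeps pace, bias becomes much more plausible.

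Then run full concentration-response curves for both pathways in the same background, matching receptor construct, surface expression and temperature, and reading kinetically for 30 minutes. Include U69,593 or U50,488 as the reference, plus a known partial agonist such as pentazocine to show what lower efficacy looks like in your system. Calculate ΔΔlog(τ/KA) with confidence intervals at matched times. If the arrestin response is too small to fit well, coexpress GRK2 and report that condition separately. You can also add your compound against an EC80 of the reference, where a partial agonist should pull arrestin recruitment down to its own plateau.

If you already have full curves, compare ΔΔlog(Emax/EC50) today, checking that the 30% really is a plateau. For now, I'd tell the chemists that it has low arrestin efficacy and that they should wait for the reserve experiment before optimising around bias.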